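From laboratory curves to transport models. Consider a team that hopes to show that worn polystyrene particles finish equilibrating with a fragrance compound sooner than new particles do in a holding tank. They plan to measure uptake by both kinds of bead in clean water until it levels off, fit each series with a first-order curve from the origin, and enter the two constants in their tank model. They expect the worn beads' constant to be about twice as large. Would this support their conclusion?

It would not suffice. Uptake by polystyrene commonly starts with a fast rise, which a zero-forced exponential blends with slower uptake. The constant can be tenfold above the slow-phase value, so the tank model could inherit a reversed ranking.

Refit with q = qe − (qe − q0)exp(−kt), freeing q0 and omitting (0,0). However small q0 is, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, with initial rate r0, relaxation time τ and plateau qe. If k falls substantially, model the phases separately. Draw the conclusion only if both refits support it.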